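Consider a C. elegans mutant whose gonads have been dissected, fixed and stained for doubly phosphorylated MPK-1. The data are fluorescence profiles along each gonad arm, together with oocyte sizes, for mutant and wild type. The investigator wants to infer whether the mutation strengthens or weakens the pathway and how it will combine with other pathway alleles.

The usual inference equates more stain with more output, which ignores both transmission and position.

At any position, staining reflects phosphorylation balanced against dephosphorylation. Output additionally requires substrates. If one substrate both transmits the signal and feeds back negatively, removing it can raise staining while lowering output. This explanation is unproven for rskn-1, but its loss does add loop signal while suppressing activated Ras and enhancing weak mpk-1.

Position, in turn, corresponds to meiotic stage. Ras-driven small oocytes are attributed to early pachytene activation hastening progression, and loop activation alone is insufficient. Therefore, score early pachytene, midpachytene, loop and proximal oocytes apart, using differently prelabeled genotypes stained together and imaged at wild-type exposure.

Finally, a modest output change may be invisible until the pathway is already strained. Hence, cross into both sensitized backgrounds and compare at 20 and 25 °C. Lower output should enlarge weak mpk-1 oocytes further and relieve small let-60 gain-of-function oocytes. Higher output should reverse both effects.

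The conclusion covers only the region and output measured. Measure both for lip-1 too, whose germline direction remains disputed between labs.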